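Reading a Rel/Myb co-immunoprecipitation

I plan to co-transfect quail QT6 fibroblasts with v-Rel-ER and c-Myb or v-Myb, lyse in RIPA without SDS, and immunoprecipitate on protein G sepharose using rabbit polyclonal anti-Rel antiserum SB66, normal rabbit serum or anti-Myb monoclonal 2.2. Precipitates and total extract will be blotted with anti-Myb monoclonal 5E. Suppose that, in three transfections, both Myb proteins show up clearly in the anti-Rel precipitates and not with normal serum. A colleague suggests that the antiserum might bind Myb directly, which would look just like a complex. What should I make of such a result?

A co-immunoprecipitation recovers whatever the antibodies bind, together with anything that stays attached through lysis and washing. A polyclonal antiserum contains antibodies to several parts of its immunogen, plus the rabbit's background repertoire. Normal rabbit serum tests whether Myb sticks to beads or rabbit immunoglobulin in general, and your clean control argues against both, as well as against aggregates simply pelleting. The anti-Myb precipitate and total extract confirm that Myb is present and identify its bands.

Your colleague's explanation requires something more particular: SB66 must contain antibodies that bind Myb well enough to give a clear band after RIPA washes. Normal serum does not formally exclude that. Nor does recovering both c-Myb and v-Myb, since they share much of their sequence. However, Rel and Myb belong to unrelated protein families, with different DNA-binding folds, so there is no evident shared epitope for immunization to have selected. It would take a chance cross-reaction with the very protein you chose to test, and nothing you describe suggests one. The band is also identified by a separate monoclonal antibody, so the antiserum's recognition of other cellular proteins would not by itself produce it.

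I would therefore read the result as good evidence that both c-Myb and v-Myb associate with v-Rel-ER in these extracts. Recovery of v-Myb also indicates that the terminal regions it lacks are not required. As with any such experiment, this means that the co-expressed proteins are in a common complex, which need not involve direct contact. If your colleague wants the formal exclusion, an SB66 precipitation from cells given Myb without v-Rel-ER supplies it. I would expect that lane to be blank or much weaker, and association is the reasonable conclusion meanwhile.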